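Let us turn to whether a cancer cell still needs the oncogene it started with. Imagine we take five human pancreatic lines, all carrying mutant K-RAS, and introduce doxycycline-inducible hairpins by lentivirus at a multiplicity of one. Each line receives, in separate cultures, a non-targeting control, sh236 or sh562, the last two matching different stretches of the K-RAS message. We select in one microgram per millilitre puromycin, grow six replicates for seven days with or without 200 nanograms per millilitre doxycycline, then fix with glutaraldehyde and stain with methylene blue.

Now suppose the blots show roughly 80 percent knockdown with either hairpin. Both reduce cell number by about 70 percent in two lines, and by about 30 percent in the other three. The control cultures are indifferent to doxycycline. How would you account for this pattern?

A hairpin is processed into a short guide RNA that directs destruction of the matching message. Because ours are inducible, we can compare the same selected population with and without knockdown, and the bound methylene blue tells us roughly how many attached cells each culture holds after a week.

A guide can also repress partly matching messages, so we might wonder whether sh236 slows growth by hitting something other than K-RAS. But such accidents depend on sequence, and sh562 has a different one. Its unintended targets would have to cause the same degree of inhibition, with the same split across five lines, which is very unlikely. General toxicity from doxycycline or hairpin production should also appear in the non-targeting cultures, and they are unaffected. We can attribute the effect to loss of K-RAS.

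Since knockdown is about 80 percent throughout, unequal silencing does not explain why some lines suffer more. We conclude that the lines differ in how much they depend on K-RAS. Two remain strongly dependent, reaching only about 30 percent of their untreated cell number, the behaviour we call oncogene addiction. The other three still benefit from K-RAS, but reach about 70 percent with only a fifth of the usual protein, perhaps because that remainder suffices or because other growth pathways share the load. Carrying the same mutant oncogene does not make cancers equally reliant on it.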